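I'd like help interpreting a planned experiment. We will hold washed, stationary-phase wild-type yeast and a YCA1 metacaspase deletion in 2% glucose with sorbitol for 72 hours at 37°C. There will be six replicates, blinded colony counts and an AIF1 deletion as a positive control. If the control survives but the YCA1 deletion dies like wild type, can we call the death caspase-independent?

You would be declaring a component unnecessary from its behaviour at one high input. A system driven well past its maximum can lose an important contributor and still deliver the full outcome. In cells flooded with interferon, for example, a kinase that limits the coating of parasite vacuoles by defence proteins can appear to do nothing, possibly because it has too much target. Its effect emerges when the interferon is turned down.

Your input is 110 mM glucose, roughly eleven times what maximal killing requires. That may push cells into a death that no longer needs Yca1, making you overlook its contribution. Your control cannot warn you, because deleting AIF1 protects at both high and low glucose.

You could therefore report only that no protection was detected at 2%. Although 10 mM kills wild type just as well, deleting YCA1 can give nearly three logs of protection there. Find the lowest dose that fully kills your own strain, checking that counts stay above the detection limit. Run it alongside 110 mM, compare the log survival ratios of mutant to wild type, and report protection confined to low glucose as dose-dependent.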